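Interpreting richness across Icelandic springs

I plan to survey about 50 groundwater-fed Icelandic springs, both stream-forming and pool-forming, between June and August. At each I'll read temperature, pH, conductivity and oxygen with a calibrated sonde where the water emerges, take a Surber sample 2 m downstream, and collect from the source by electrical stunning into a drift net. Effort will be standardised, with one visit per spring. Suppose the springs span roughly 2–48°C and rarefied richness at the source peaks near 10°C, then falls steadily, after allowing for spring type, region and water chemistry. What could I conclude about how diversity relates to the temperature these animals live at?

The inference depends on whether one summer reading represents the temperature these animals experience. Spot readings are a poor guide in ordinary streams, which follow the sun, weather and snowmelt. Emerging groundwater has been buffered underground, however, and typically varies by only a degree or two over the year. Shallow-fed springs may vary more, but erasing your pattern would take systematic errors of many degrees across a 46°C range. Small errors would mainly blur the peak's position.

That stability weakens away from the outlet, especially in slow pools or hot outflows, so the Surber animals may experience somewhat different temperatures. Your richness result comes from the source, though, where you also put the sonde, and you have allowed for spring type.

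You can reasonably conclude that, among these springs, summer richness of the source fauna caught by your method is highest at habitat temperatures around 10°C and declines in warmer water, after accounting for the measured covariates. The reading is a good proxy for year-round source temperature. Treat the peak as approximate and as a community pattern, since it does not give any species' physiological optimum or separate direct thermal effects from those acting through food or competitors.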